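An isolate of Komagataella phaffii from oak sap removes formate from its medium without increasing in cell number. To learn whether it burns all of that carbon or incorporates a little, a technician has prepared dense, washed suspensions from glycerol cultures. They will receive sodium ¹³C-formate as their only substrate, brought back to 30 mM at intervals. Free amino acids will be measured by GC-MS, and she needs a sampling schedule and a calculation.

Begin with what the extract contains, which is a pool under continual replacement. If x is its labelled share, k its turnover constant and s the labelled share of incoming material, then

dx/dt = k(s − x).

Label therefore rises only while incoming material is richer in ¹³C than the pool. Incubating as long as possible assumes that s stays high.

Here s depends on assimilation, which consumes ATP and reductant, while the only fuel yields one NADH per molecule. If assimilation stalls at time T and old biomass supplies the inflow, s approaches zero, giving

x(t) = x(T) × exp[−k(t − T)].

The signal now decays even with tracer in the flask. Expect most pools to hold less label at three days than at one, although methionine may hold up. The procedure follows from this.

1. Place the main harvest near 24 hours. If possible, add 2 hours for entry points and 72 hours for decline.
2. Watch for T by measuring formate at each feed, every 5 to 12 hours. Compute q = (C after previous feed − C now)/(elapsed time × cell density). Bring the harvest forward as soon as q falls steeply.
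3. Treat replicate suspensions identically with unlabelled formate.
4. Stop turnover with 60% methanol at about −27 °C, filter rapidly and extract with hot 75% ethanol.
5. Remove natural isotope contributions other than those of the metabolite's carbons. From the corrected areas, calculate f₀ = A₀/ΣAᵢ, then Δ = f₀(control) − f₀(tracer).
6. Admit only fragments whose controls match theory within 5%. Require Δ to exceed that observed mismatch and the replicate spread.
7. Inspect serine and methionine first. Label in fragments lacking the carboxyl carbon supports direct incorporation, whereas carboxyl-only label may be refixed ¹³CO₂.

Starvation is an inference, and 24 hours is an approximate guide that another preculture could shift. The late sample measures the loss in this isolate.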